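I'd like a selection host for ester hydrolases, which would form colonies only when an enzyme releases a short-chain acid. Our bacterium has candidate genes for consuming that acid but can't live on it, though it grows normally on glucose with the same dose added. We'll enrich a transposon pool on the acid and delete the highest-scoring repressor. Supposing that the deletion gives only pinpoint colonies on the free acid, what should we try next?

Toxicity is the natural suspect, but normal growth on glucose with that dose present argues against it.

I would look at how the gene was chosen, as the best of many single changes in a population that was mostly unable to grow. Such a contest rewards any growth at all with a vast relative gain, and never tries two changes in the same cell.

Pinpoint colonies would thus be quite compatible with a splendid score. If you blamed missing enzymes, you could discard a host whose pathway is complete but probably still partly repressed. Only one known pair supports that reading, so it needs testing.

Look for a second repressor among the modest hits, because one that is useless to delete alone may be just what the first deletion needs. Screen the pool on acids one carbon shorter and longer, and on glucose. From the regulators with fitness above 1 and a t-score above 4 on your target, pick one that scores strongly on a related acid but not on glucose. An adjacent catabolic operon with negative scores in that condition strengthens its case.

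Since you haven't started, don't wait for the disappointment. Build both in-frame singles and the double together, whatever either single does. Compare them with the wild type in replicated growth curves on the target and related acids, then plate the best on the free acid to confirm that it makes colonies you can select.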